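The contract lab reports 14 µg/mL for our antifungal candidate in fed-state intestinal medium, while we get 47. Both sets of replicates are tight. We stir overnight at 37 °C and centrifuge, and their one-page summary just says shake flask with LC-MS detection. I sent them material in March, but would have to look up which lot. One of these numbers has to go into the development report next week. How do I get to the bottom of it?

Most likely you are measuring under different conditions or on different solids, since tight replicates point to a systematic cause. Look up the March lot today, and ask the lab for its medium recipe, temperature, equilibration time, separation method, final pH and raw data. I would check these in order:

1. The media may differ. Original FeSSIF is pH 5.0 with 15 mM taurocholate, while FeSSIF-V2 is pH 5.8 with 10 mM and different lipids. That alone could give threefold, especially for a weak base. Agree on one recipe.
2. The solids may differ. An amorphous fraction, salt or metastable polymorph can read higher. Compare both lots and their undissolved residues by powder diffraction.
3. Separation may bias either result. Stir bars grind crystals into fines that survive centrifugation, while filters adsorb drug. Spin your supernatant again, harder and at 37 °C, and assay successive portions of filtrate. A drop on respinning suggests particles, while rising filtrate concentrations indicate adsorption.
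4. Their run may have been shorter or at room temperature. Compare 24 and 48 hours at 37 °C to establish a plateau.
5. The assays may disagree through ion suppression by bile salts or precipitation before injection. Dilute immediately into organic solvent and use matrix-matched standards.

Given the deadline, don't wait for their reply to start. Run both lots in both media, shaken at 37 °C, and split each sample between centrifugation and filtration. That takes about three days. Meanwhile, courier them a solvent-diluted supernatant you have assayed and a blind spiked sample, which will test the analysis alone.

Report the value for the form you are developing, stating lot, medium, pH, temperature and method. If the media differ, both numbers may be right. If it is still unresolved next week, give both with their conditions and use 14 µg/mL provisionally for risk assessment. Don't average them.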